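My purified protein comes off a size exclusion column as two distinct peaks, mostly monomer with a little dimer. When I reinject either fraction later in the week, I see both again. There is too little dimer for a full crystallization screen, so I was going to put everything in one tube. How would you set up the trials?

The peaks stay distinct even though they interconvert, so exchange is slow enough for you to screen each alone. That matters because one form might crystallize only while newly isolated, and the other never. To get more dimer, leave a third to a half of your stock concentrated at 4 °C, where it may become predominant within days. Check daily, and rerun the column when its share stops rising, provided the protein stays intact. Screen both pools separately at once. Support for this is anecdotal, so give them equal treatment.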